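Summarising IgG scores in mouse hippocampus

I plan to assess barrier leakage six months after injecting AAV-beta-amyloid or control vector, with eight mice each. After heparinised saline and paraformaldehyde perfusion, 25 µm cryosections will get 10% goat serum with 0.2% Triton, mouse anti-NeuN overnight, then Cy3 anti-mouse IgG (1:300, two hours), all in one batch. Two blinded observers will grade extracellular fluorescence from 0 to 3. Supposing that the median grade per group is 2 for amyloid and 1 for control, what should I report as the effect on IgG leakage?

If this result turned out to be wrong, I'd look first at the secondary antibody. It recognises both the animal's own IgG and the mouse anti-NeuN, and neither blinding nor the control vector can tell those apart. Could stray primary antibody explain the extracellular signal? NeuN staining lies in neuronal nuclei and cell bodies, so I can distinguish it from diffuse fluorescence between cells. With serum blocking and a single staining batch, nonspecific primary binding should be similar in both groups. It could contribute to the control grade of 1, but to create the difference it would have to stick preferentially and widely to amyloid-treated tissue. Deposits or damaged cells might retain some, though I'd expect discrete spots. Endogenous IgG, which is abundant in plasma and readily detected by this secondary, is the likelier source of a diffuse increase.

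I'd next consider blood left behind by poor perfusion. That would mainly outline vessel lumens, and it would have to be consistently worse in the amyloid mice. With the same heparinised flush in both groups, that seems unlikely.

Finally, I could go wrong in the wording. The grades are ordered categories, so 2 against 1 does not mean twice as much IgG, and the control grade does not prove that controls leak.

I would report that extracellular IgG staining was one grade higher in the amyloid group, with a median of 2 versus 1 on a 0 to 3 scale and eight mice per group, consistent with increased barrier leakage. I'd show each mouse's score with a rank-based comparison, since the medians alone don't establish significance, and give no fold or percentage change. Adjacent sections stained without anti-NeuN would cheaply confirm the source, and I'd expect the difference to persist.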